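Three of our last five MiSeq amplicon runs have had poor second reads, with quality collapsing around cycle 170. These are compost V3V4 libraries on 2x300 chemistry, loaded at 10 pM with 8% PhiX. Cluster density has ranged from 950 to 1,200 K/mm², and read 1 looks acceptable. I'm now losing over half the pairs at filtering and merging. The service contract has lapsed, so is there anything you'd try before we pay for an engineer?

My best bet is overclustering with too little base diversity, which hurts read 2 first. Requantify by qPCR, load 6 to 7 pM with 20% PhiX, and aim for 700 to 800 K/mm².

First, compare PhiX read 2 error rates across all five runs in Sequencing Analysis Viewer.

- If errors track density, lighter loading should fix it.
- If PhiX looks fine, check for primer dimers and repeat a 0.8x bead cleanup.
- If failures share a reagent lot, ask Illumina for replacements.

If lighter loading fails, wash the instrument and run PhiX alone with another lot. Failure there justifies the engineer.

Meanwhile, try DADA2 truncation near 275 and 175 after primer removal, with maxEE of 2 and 5. Check that longer amplicons still merge, or use read 1 alone.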